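A treatment aimed at one site can act at others, and its whole effect is then mistakenly ascribed to the first. Clodronate liposomes, injected to remove macrophages from a mouse's abdominal cavity, escape into the circulation and destroy most of the liver's macrophages too. An ensuing change cannot be assigned to the cavity cells merely because they were the intended target.

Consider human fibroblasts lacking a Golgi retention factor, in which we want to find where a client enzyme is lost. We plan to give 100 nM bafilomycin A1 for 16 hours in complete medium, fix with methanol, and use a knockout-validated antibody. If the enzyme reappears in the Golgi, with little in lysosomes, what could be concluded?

This treatment also has more than one site of action, so its outcome cannot be read as purely lysosomal. The lysosome corresponds to the cavity, and the Golgi, acidified by the same pump, to the liver. Prolonged bafilomycin can strand poorly retained proteins in the Golgi, apparently by preventing export. Inferring normal retention, or degradation outside lysosomes, could therefore be wrong.

The result would show that loss is bafilomycin-sensitive, leaving its normal location unknown. To look for delivery, isolate wild-type and mutant lysosomes without the drug and blot for the enzyme and its fragments, which immunostaining may not detect. Compare untreated cells with cells given E64d, leupeptin and pepstatin A for 24 hours, since active proteases can remove nearly all that arrives.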